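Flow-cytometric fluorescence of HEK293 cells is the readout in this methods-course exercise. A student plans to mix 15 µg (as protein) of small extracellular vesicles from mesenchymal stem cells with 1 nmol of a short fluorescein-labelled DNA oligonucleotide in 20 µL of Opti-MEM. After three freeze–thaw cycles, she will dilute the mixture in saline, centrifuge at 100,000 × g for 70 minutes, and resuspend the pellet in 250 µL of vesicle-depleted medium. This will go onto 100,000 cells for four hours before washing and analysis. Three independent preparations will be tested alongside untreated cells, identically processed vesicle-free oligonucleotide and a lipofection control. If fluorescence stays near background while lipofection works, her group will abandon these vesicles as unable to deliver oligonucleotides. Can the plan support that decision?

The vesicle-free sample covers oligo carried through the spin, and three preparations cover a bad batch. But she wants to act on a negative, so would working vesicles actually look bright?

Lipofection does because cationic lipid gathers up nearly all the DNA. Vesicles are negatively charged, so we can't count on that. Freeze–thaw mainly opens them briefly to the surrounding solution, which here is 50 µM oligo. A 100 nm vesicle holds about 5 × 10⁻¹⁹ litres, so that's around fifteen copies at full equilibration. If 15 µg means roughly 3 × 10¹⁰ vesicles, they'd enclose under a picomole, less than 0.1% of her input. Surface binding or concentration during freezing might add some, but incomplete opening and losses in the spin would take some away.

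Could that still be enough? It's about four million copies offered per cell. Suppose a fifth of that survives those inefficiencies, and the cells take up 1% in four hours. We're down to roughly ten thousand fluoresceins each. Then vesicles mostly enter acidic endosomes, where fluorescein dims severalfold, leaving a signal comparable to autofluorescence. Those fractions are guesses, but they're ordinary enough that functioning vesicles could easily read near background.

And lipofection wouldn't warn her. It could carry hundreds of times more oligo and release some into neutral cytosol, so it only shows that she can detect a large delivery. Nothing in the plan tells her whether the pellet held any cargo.

Nor does it tell her whether there was a pellet at all. I allowed a fifth to survive, but that assumes 15 µg of vesicles, frozen three times and diluted into an ultracentrifuge tube, can be collected again reasonably well. If they can't, better loading won't help, because she'll discard the product with the supernatant.

No estimate from vesicle size will settle that. It has been found experimentally that re-pelleting such a small prep even once can leave almost none of its oligo signal. This isn't widely documented, and lost vesicles are only the probable explanation. She could see it for herself by binding matched samples to latex beads before and after centrifugation, with oligo alone as the blank.

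Fortunately she doesn't need the cleanup to answer her question. Opti-MEM is fine for cells, and free oligo gets in poorly enough to be measured as a background. I'd add the whole loading mixture directly, bring it to 250 µL, and compare it with vesicle-free oligo at the same final 4 µM. The difference between the washed cells estimates vesicle-dependent uptake. A flat result from the plan as written couldn't justify dropping the vesicles, since the cells might scarcely have received any.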